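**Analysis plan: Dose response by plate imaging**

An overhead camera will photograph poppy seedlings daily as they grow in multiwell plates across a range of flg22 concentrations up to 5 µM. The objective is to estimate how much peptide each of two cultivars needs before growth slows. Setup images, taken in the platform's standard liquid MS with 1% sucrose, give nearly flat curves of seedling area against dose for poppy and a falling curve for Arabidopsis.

The primary curves will come from new plates containing sucrose-free MS. Fitting the setup images could wrongly suggest that poppy needs very high doses, because 1% sucrose can suppress the growth difference itself. A camera cannot recover that difference, and the Arabidopsis curve offers no reassurance, since that species stays responsive on sugar.

Support for the sucrose effect is modest and rests on weights, so we will first image and weigh mock and 5 µM groups at both 0% and 1% sucrose. All wells will share one MS strength and remain unrefreshed. We will proceed once sugar-free controls are healthy, inhibition is repeatable, and area tracks weight. We anticipate a weight deficit near one quarter at this dose.

Each dose will then have at least eight seedlings per cultivar in each independent run. Day-six inhibition will be 100 × (1 − mean treated area / mean mock area), using mocks matched for cultivar, medium, and run. Media will never be pooled, and a cultivar gap seen only with sucrose will be described as medium-dependent.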